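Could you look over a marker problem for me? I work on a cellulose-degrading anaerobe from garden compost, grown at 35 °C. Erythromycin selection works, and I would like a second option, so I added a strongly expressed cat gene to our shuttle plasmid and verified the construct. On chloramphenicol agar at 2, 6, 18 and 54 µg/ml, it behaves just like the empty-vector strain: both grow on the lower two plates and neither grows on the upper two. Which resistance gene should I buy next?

Hold off on buying anything, and try your existing strain on thiamphenicol and in broth. You have tested one drug on one medium, which is too little to dismiss the gene. Your doses also leave a large gap. If the control stopped at 9 µg/ml and cat protected up to 14, your plates would look exactly as they do.

1. Keep the present construct, and grow the inocula with erythromycin so that you know the cells start with their plasmids.

2. Test both chloramphenicol and thiamphenicol. The enzyme acetylates both, and thiamphenicol is a common choice for cat in clostridia. I cannot promise that it will suit your isolate.

3. Give each drug its own series, using 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml plus a drug-free plate. Do not borrow a dose from one for the other. Spread similar amounts of the cat and empty-vector strains on separate halves of every plate.

4. Note the first concentration with no control growth and the last with cat growth. These are the edges of your working range. If the strains drop out together, add doses between that step and the one below.

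5. Run both series again in liquid medium. Protection can show up there even when plates reveal none, and you may end up isolating colonies with one drug and maintaining cultures with the other.

6. Transform afresh and select within the range, alongside cells given no DNA. Check colonies for the plasmid by PCR. A heavy patch can survive a dose that kills single cells, so this step is essential.

7. Record each drug and medium separately. Today's entry should read, "No selection on chloramphenicol agar at four doses; thiamphenicol and broth untested."

If everything fails, try a different chloramphenicol resistance gene before abandoning the drug, because genes against the same antibiotic can perform very differently in one host.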